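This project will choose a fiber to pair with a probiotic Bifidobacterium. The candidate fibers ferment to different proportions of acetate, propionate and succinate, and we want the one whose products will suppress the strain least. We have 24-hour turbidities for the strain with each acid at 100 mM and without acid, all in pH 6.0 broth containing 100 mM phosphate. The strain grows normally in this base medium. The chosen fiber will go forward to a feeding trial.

Fiber selection will wait until we know whether the acid ranking depends on phosphate. A buffer that is harmless alone can magnify or reverse an acid's effect, so the existing readings could make us reject a suitable fiber.

We will repeat every acid and the acid-free control at 0, 10, 50 and 100 mM added phosphate, with three independent cultures and uninoculated blanks. We will measure pH after sterilization and gas equilibration, and after growth. Each blank-corrected turbidity will be divided by the acid-free value at the same phosphate level. We will test for dependence by fitting turbidity against acid, phosphate and their interaction.

Fibers will be shortlisted using the acid effects at the weakest buffer that holds pH within 0.3 units, provided neighboring levels agree. Otherwise, we will report each level with its final pH, since drift could also explain the difference, and retain all fibers favored at any level.

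Evidence for this interaction is narrow, so we will assume neither that it occurs in our strain nor that 50 mM is safe.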